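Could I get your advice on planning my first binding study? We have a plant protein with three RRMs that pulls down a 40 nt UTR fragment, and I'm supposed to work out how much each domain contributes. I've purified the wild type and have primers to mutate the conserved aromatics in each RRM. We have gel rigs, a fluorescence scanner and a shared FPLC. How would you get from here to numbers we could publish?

I'd measure apparent Kd values by fluorescent gel shift, comparing wild type with mutants that disable each RRM. Get the wild type assay working while you clone.

1. Order the 40 nt RNA HPLC purified with an end label your scanner reads, such as Cy5, plus unlabeled and unrelated control RNAs.
2. Make three single RRM mutants and the triple, typically changing two conserved RNP aromatics to alanine per domain. Add the doubles to see what each domain does as the only intact one.
3. Purify them identically, finishing with size exclusion. Look for a wild type elution profile and an A260/A280 near 0.6, since bacterial RNA distorts binding. Check folding by CD or thermal shift if you can.
4. Start with 1 nM RNA in 20 mM HEPES pH 7.5, 100 mM KCl, 1 mM DTT, 5% glycerol, 0.01% NP-40 and 0.1 mg/mL BSA. Try threefold protein steps from 0.1 nM to about 2 µM, incubating for 30 minutes at room temperature.
5. Run a cold 6% native gel in 0.5x TBE at 100 V for about 45 minutes. Keep tracking dyes in a spare lane because they can fluoresce.
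6. Repeat with about 12 twofold steps around the midpoint, plus a no-protein lane. Keep RNA well below the Kd, ideally tenfold, and confirm that longer incubation gives the same answer.
7. Run mutants beside wild type. If your protein self-associates, disabling a domain may favor multimers, so even a single band need not be 1:1. Size any slower complex on the FPLC at three protein concentrations spanning binding, with RNA-only and protein-only controls. Steadily increasing size suggests multimers.
8. Fit fraction bound against protein concentration, using the quadratic equation if RNA approaches the Kd. Report the mean and SD of at least three independent titrations, ideally from two preps, and show specificity by competition with your unlabeled RNAs.

Express each effect as a fold change or as ΔΔG = RT ln(mutant Kd/wild type Kd), provided both complexes have the same stoichiometry. Otherwise, report apparent Kd values alongside sizes, since the difference also reflects assembly. Don't expect the contributions to add up, because linked RRMs cooperate and mutated ones can retain some binding. Report a lower limit for Kd when binding is too weak to fit. If complexes smear, try fluorescence anisotropy on a borrowed plate reader, ideally with a fluorescein label.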